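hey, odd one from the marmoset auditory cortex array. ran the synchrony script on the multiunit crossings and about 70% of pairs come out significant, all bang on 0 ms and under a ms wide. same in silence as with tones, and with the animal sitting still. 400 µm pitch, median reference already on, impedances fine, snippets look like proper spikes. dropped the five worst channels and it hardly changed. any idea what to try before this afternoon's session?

My bet is shared background voltage, since neural synchrony is rarely that narrow and widespread. It can survive median subtraction and push channels across threshold together, inflating correlations despite normal snippets.

Record broadband this afternoon and whiten offline before thresholding. After filtering and median subtraction, ZCA whiten across channels, mask events above 3σ, and recompute the whitening from the remaining unwhitened data. Apply that throughout and try a negative 6σ threshold. Success isn't guaranteed, so check that coincidences within ±0.5 ms approach chance (rate times 1 ms) while rates and waveforms hold. Reject leftover events hitting over a quarter of channels within 0.5 ms.

Before the session, average any unreferenced broadband on every channel around the coincidences. The same blip everywhere suggests reference or pickup trouble. Reseat the ground and reference, try another reference (yours may be recording spikes), and switch off nearby equipment one item at a time. If the blip follows connector neighbours, suspect crosstalk, so clean and dry the connector or swap headstages. If it appears only after processing, check the referencing and look for duplicated channels.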